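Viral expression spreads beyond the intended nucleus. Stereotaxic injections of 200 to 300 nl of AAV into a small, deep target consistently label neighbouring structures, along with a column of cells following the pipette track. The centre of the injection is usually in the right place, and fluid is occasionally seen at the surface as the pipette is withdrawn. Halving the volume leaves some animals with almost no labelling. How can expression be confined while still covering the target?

Reflux up the track is the likeliest cause, and would also explain why smaller volumes sometimes fail. Fix delivery first, then reduce the volume.

- Use a long, fine, bevelled glass pipette with a 20 to 30 µm tip.
- Inject at 20 to 30 nl/min, wait ten minutes, withdraw 100 µm, pause again and retract slowly.
- Watch the meniscus to confirm delivery, since clogs and trapped air also produce blank animals.
- Compare 50, 100 and 150 nl in a few animals, adding fluorescent beads to distinguish misses from failed injections.

If the track is clean but neighbours still label, dilute the virus or try AAV2, which spreads less. Iontophoresis suits very small targets, while a Cre-dependent virus gives the sharpest boundary if a suitable driver line exists.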